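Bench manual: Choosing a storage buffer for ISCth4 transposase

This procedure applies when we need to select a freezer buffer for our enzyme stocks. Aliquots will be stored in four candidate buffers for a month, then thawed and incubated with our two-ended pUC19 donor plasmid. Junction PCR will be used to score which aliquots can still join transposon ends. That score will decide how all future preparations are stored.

Linearize the donor before scoring any buffer. ISCth4 joining is detectable on linear plasmid but undetectable on its supercoiled form, so uncut donor could make every buffer seem to destroy activity. Why cutting helps is unresolved.

1. Digest one shared batch at a single site, such as a unique ScaI site, outside the ends, flanks and amplicon. This gives every aliquot the same substrate.
2. Test fresh enzyme first, because the benefit has been shown with only one construct and cut site.
3. Combine 500 ng donor, 500 nM enzyme and 5 mM magnesium acetate in 100 μl. Allow 18 hours at 37°C, since joining is inefficient.
4. Expose false signals with two controls: inactive enzyme on this donor, and active enzyme on linear one-end donor.
5. Run 35 PCR cycles on 5 μl of stopped reaction with outward-facing primers. Expect both primer-to-end distances plus a short spacer.
6. Sequence about two dozen clones of that band and check spacers against flanks, because background is common.

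Choose among the buffers that preserve verified joining on cut donor.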